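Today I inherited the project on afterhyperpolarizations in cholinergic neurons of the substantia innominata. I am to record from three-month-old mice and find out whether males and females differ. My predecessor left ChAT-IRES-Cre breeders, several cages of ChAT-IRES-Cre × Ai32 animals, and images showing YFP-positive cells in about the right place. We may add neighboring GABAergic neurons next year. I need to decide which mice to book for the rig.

The usual approach is to patch whatever glows and call it cholinergic, but that trusts a label nobody here has checked. Ai32 stays on after Cre expression at any point in development, and an occasional mouse, perhaps one in twenty, has conspicuous off-target expression. One such animal could skew my comparison.

That gives me no reason to abandon these cages. In the basal forebrain, a ChAT cross typically approaches complete specificity and holds its own against adult AAV injection. Reports from different labs do conflict, for reasons that remain unclear, so staining our own combination comes first.

I will immunostain a few three-month-old brains of each sex for ChAT. Within the substantia innominata, I will count YFP cells that are also ChAT-positive and divide by all YFP cells. At 95% or better, I will book the cross, while still looking over each mouse and leaving out obviously ectopic ones.

If it falls short, my route is this:

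1. I order AAV10 carrying only hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml.
2. I pick coordinates from the atlas and test them in a pilot surgery.
3. I inject about 30 nl on one side of ChAT-IRES-Cre mice aged around eight weeks, adding histology animals and Cre-negative littermates.
4. I allow four weeks and redo the ChAT count. If the Cre-negative mice glow, I dilute the virus or try another lot.

With either validated label, I will cut 250 µm coronal slices in cold NMDG solution, avoid any injection track, and include biocytin to identify each cell afterward.

Next year's GABAergic work should start with virus and Vgat in situ hybridization, since a Vgat-IRES-Cre cross can tag the bulk of the cholinergic population too. If we ever inject chemogenetic receptors, their controls will need a viral label as well.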